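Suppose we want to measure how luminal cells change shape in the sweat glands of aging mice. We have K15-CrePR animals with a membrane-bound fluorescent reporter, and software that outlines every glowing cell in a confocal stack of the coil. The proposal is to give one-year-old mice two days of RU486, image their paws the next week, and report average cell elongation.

Notice the age at dosing. In adults, even two days of induction can also mark myoepithelial cells, whose spindle shapes would inflate our average. K15 appears more selective while glands are forming, so give RU486 daily on postnatal days 5 through 9, then let the mice grow old. Findings differ between laboratories, so check this yourselves against adult induction with the same reporter. Stain for smooth muscle actin at day 22, and proceed only if almost no labeled coil cells are positive. At one year, use vehicle controls to check for leak.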